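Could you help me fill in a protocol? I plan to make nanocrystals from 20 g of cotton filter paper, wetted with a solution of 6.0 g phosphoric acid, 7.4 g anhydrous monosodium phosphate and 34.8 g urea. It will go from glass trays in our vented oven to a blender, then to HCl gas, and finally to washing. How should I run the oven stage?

Whatever survives your oven travels straight into another reagent. In such sequences you need an endpoint that follows the slowest thing leaving, because a solid can feel finished while still loaded with starting material.

For you, that means urea and its unstable products, which outlast the water by many hours. They are probably why undercured paper turns black almost at once in room-temperature HCl gas. Stopping at a dry, white sheet could cost you everything, since the change is permanent.

Heat at 105 °C, expect two to three days, and follow the trays by weight. Your dry solids total 68.2 g, so losing the urea should leave about 33 g, plus a little retained ammonia. Stop when the curve is nearly flat, and try a pinch in the gas first. If it blackens, return the rest to the oven.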